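A cup of recovery gel looks like a meal for a mouse pup. Yet separated pups weaned early onto it are underweight and high in stress hormone, while those given moistened chow stay near normal. The gel's shortage of protein and vitamins may be responsible. A dietary gap can pass for the effect of a treatment.

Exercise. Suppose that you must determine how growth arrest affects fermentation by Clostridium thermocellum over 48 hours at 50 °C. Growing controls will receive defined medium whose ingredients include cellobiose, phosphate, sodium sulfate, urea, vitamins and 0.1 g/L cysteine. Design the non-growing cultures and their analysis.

Solution. Imposing this treatment also changes the feeding, so deficiency could be confused with the treatment itself. Arrest corresponds to separation, and the obvious urea-free medium to the gel. Without urea, fermentation at the usual 55 °C winds down after about 24 hours, leaving half the cellobiose, perhaps because glycolytic enzymes lack ammonium. If the same happens at 50 °C, arrest would take the blame.

Complete food would allow growth here, so choose a shortage that fermentation tolerates better. Retain urea and limit sulfur by omitting sodium sulfate and using only 0.01 g/L cysteine. Expect about one doubling, and analyse samples from the plateau onward. Fermented cellobiose, the basis for rates and yields, equals moles consumed minus half the moles of glucose released. Since rates fall with time, report each interval separately, and describe the cells as sulfur-limited.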